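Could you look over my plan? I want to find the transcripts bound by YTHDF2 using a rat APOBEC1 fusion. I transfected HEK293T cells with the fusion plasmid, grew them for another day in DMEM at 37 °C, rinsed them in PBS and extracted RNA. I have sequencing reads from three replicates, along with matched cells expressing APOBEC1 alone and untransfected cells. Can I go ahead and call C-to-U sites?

These edits accumulate inside living cells, as the fusion binds RNA and deaminates nearby cytosines. Extraction then preserves that record.

Salt becomes a concern when purified rat APOBEC1 fusions must edit in a tube or on fixed material. There, 75 mM NaCl can erase the Sanger signal, so reactions are run near 20 mM at 37 °C. Other labs' results are mixed, and anyone using purified protein should check with a salt series. Your cells made the enzyme themselves, so that limit does not carry over. Your medium and PBS rinse need no change.

Go ahead with the usual analysis:

1. Align the reads and count C-to-T changes relative to each transcript's strand.
2. Remove genomic variants and sites seen in untransfected cells.
3. Calculate T/(C+T) at well-covered positions.
4. Keep sites edited more than in the APOBEC1-only cells across all three replicates.
5. Check for enrichment near known YTHDF2 sites and m6A motifs.

Transcripts carrying reproducible, enriched edits are your candidate targets.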